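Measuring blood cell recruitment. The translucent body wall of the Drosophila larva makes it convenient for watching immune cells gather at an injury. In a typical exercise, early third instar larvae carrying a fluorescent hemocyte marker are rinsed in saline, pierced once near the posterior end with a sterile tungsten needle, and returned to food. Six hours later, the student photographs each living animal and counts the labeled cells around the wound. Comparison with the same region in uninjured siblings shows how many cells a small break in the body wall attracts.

Each count arises from opening a pressurized animal, and it reflects whatever damage follows. When the opening is made in saline, gut and fat body regularly squeeze out, even with a fine needle, turning a small wound into an organ injury. Therefore, pierce the larvae while they are covered by mineral oil, which keeps the organs inside. Leave them in the oil on ice for ten minutes before feeding, and give uninjured siblings the same hold. Support for this practice is qualitative, so first check a practice batch for protruding tissue and next-day survival.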